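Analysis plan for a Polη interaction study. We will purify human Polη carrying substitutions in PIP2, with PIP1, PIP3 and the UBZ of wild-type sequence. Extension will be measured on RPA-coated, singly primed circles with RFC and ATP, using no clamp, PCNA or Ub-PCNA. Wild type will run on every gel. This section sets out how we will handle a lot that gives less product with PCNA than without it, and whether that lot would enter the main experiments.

A reproducible decrease will be treated as a fault to investigate. Good Polη does fall below its no-clamp level with both clamps when all three PIP boxes are mutated. It also falls with unmodified PCNA when PIP2 is the only box left. Our construct fits neither description, because it keeps PIP1 and PIP3. Polη with a single mutated box is still stimulated, so ordinary troubleshooting applies.

1. We will run the lot beside wild type at 0.25, 0.5 and 1 nM under all three clamp conditions. Each protein will be compared with its own no-clamp lane at the same concentration, and that lane must be clearly measurable.

2. We will read wild type first. It should increase with PCNA and increase further with Ub-PCNA. If it is not stimulated, we will check the clamp, RFC, ATP, template and buffer, and postpone any verdict on the mutant until the assay works.

3. If wild type behaves properly, we will repeat the mutant reactions from a fresh dilution to exclude pipetting and gel-loading errors. Any numerical limits will come from our own replicates of verified preparations.

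4. We will compare the lot's basal activity with a reference preparation and check its concentration, purity and integrity on a protein gel.

5. We will confirm the expression construct by sequencing and trace the tube labels, since a mix-up with another variant is one possibility. The extension pattern alone cannot identify the protein or the cause.

6. If these checks reveal no correctable error, we will purify a new lot from the verified construct and test it in the same way.

A lot that is stimulated by PCNA and passes the usual quality checks will enter the main experiments. A lot that remains inhibited will be withheld until the discrepancy is resolved.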